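**Interpreting equal outcomes**

Yeast biologists would reasonably expect faulty transport machinery to leave cargo stranded outside its destination. In peroxisomal import, however, the carrier Pex7 is present in such excess that a mutant can deliver normally. Cutting the carrier about tenfold exposes the fault while normal cells still cope.

Microbiologists can be misled too. A weak Borrelia mutant can reach the same numbers as its parent in immunodeficient mice, probably because numbers level off, although it falls far behind at a lower dose. In each case, an easy test lets unequal performers finish level.

**Exercise**

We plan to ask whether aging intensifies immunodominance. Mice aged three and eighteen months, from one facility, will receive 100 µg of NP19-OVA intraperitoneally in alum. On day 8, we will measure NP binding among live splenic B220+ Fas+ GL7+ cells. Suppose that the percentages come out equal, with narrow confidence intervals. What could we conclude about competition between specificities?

**Solution**

The high hapten density corresponds to the excess carrier and the generous bacterial dose, and NP dominance is the outcome that has leveled off. With this conjugate, OVA binders ordinarily account for less than 2% of germinal center B cells, so NP binders have almost nothing more to take from them. We could report no detected difference with NP19-OVA, but could not conclude that aging leaves competition unchanged.

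The parallels suggest a less lopsided test, though a contest also lets us exchange the winners. Lower the density to about nine NP per OVA, where NP binders lead, and about three, where OVA binders lead. Verify coexistence in young mice, then stain for both specificities at both ages and compare their ratio. Stronger dominance should shift old mice toward NP with the first conjugate and toward OVA with the second. A shift toward the same specificity with both would suggest a repertoire or antigen-specific effect.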